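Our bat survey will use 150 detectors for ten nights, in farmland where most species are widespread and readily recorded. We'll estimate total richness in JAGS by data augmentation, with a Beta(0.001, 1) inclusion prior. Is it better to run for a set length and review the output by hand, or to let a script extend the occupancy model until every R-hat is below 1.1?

You are unlikely to overlook any species, and that bears on the choice. Automatic stopping assumes that every quantity will mix in affordable time. One that can change only under a very unusual configuration of the others may never oblige.

For an unrecorded bat's inclusion indicator, that configuration is absence from all 150 sites, which is the suspected bottleneck. Your script could run for days after the community parameters had settled.

Review by hand. With this model and prior, near-complete surveys mix their indicators very slowly and give the highest R-hat for richness, beyond 1.5 and occasionally infinite, even after 200,000 iterations. Give each chain different initial indicators, judge the hyperparameters separately, and look at richness in every chain. If the traces remain stuck, even at the observed count, state that wherever you quote the estimate.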